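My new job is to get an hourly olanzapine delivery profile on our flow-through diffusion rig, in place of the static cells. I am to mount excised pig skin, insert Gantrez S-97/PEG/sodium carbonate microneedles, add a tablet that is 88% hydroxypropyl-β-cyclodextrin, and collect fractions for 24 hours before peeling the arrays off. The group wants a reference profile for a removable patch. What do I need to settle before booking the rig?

My instinct is to start with flow rate, but the needle material matters more. Pumping the buffer still leaves me with this Gantrez gel in wet pig skin for a day, under a tablet above roughly 80% cyclodextrin. That combination leaves tips behind. Crushing dry arrays won't warn me, and a rehearsal with glucose dummies would look perfect too.

Could I just formulate in glucose? No, I would have no detectable olanzapine to profile.

So I need PVA/PVP, which survives these tablets and delivers at least as much drug. I'll make it in water at 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid by weight, then cast, dry and cure for three hours at 130 °C.

If anyone wants a different gel, I'll give it the whole 24 hours in skin over 37 °C buffer, five arrays with our tablet and five with glucose. I'll peel them alike and inspect needles and skin under the microscope, requiring dissolved tablets and no lost tips. The reference profile gets run on PVA/PVP.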